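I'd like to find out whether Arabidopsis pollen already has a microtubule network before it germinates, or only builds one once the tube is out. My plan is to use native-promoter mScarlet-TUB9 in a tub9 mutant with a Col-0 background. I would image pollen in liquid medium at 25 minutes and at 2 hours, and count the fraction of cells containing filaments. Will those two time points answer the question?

**Best answer:** You could wrongly conclude that microtubules arise only after germination. This fusion reveals them in tubes, but tagged tubulins remain largely diffuse in Arabidopsis grains that do contain filaments. LAT52-driven EB1 fusions miss them too.

LAT52::mCherry-MBD, carrying the MAP4 microtubule-binding domain, labels both stages, and a moderately bright line is suitable. Findings vary from lab to lab, so verify at both time points that your filaments are lost after 15 minutes in 1.5 μM oryzalin and retained with DMSO. Then do your counts with MBD.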